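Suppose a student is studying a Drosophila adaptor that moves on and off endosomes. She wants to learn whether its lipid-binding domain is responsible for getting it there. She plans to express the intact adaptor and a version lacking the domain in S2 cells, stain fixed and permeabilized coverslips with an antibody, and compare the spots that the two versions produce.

She should measure the endosomal share of each version in living cells before judging the domain.

**1. Why might the coverslips mislead her?**

A cycling protein can keep a convincing stained pattern after losing most of its targeting, as a GBF1 truncation can in Triton-permeabilized HeLa cells. Real localization can also disappear, as lysosomal STAT3 can with methanol or detergent. Findings differ among laboratories, and these examples are reasons to check her fly adaptor.

**2. What should she measure?**

She should image fluorescent fusions at similar, near-native levels and define endosomes with a separate marker. After background subtraction, percent targeted is 100 × summed endosomal fluorescence / summed whole-cell fluorescence. She needs 20–30 cells per construct across independent transfections, with free fluorescent protein as the baseline.

**3. When could she rely on fixed cells?**

She could once both versions and the free tag keep their live shares through fixation and permeabilization, with identical settings, a durable marker and an antibody stain that agrees. Until then, she should decide from the live shares.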